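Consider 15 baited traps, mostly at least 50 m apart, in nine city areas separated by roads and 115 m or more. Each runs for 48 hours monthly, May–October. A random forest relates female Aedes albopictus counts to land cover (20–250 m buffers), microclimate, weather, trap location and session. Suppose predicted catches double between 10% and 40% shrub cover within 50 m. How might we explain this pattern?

Female Aedes albopictus spend much of their time resting in low, shaded vegetation. Shrubs reduce heat, wind and drying, supply plant sugars, shelter hosts and often conceal water-filled containers. Because most females move only tens to a few hundred metres, cover within 50 m is a plausible scale for these benefits.

Spatial dependence could distort the association if neighbouring traps shared mosquitoes or a productive drain. However, baits act mainly over distances shorter than the trap spacing, roads and distance limit exchange between areas, and two days of trapping a month should cause little lasting depletion. Including location also absorbs some shared variation. To create the whole doubling, an unmeasured factor would need to be strong and to coincide with shrub cover across the areas. With only 15 sites that is possible, but an imprecise effect size is likelier than a wholly false pattern.

The equipment could also respond to shrubs. Foliage changes the odour plume and hides the trap, shade slows lure release, and the housing itself offers a dark refuge. Any fan and catch bag can dry or damage captives, while ants and handling can remove some. Yet dried females generally remain countable, and these effects run in both directions. Open sites would have to capture or retain only half as many of the available females to explain the result, and nothing described suggests so large a bias.

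The likeliest explanation is therefore that shrubbier surroundings attract, retain and support more females by providing sheltered resting places, sugar and perhaps nearby breeding sites. This remains reasonable with microclimate in the model, since measurements at a trap do not fully describe conditions inside surrounding foliage. The doubling is best read as a local habitat association in predicted catch, without implying that removing shrubs would necessarily halve the population.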